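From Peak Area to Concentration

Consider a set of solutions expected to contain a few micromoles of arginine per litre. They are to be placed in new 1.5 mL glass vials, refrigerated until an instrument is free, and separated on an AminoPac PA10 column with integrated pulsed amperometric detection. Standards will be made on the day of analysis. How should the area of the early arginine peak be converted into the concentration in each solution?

Reading straight from the calibration line can overstate arginine, because unwashed glass contributes signal at the same retention time. Write the area as

A = k[C + g(t)],

where k is the response factor, C is the true concentration, and g(t) is the vial's apparent arginine after storage time t. This last term is roughly 0.6 µmol/L when fresh and 2.4 µmol/L after a week at 4 °C.

Fresh standards in the same glass put k × g(0) into the intercept, so the calibration returns

estimated C = C + g(t) − g(0).

About 1.8 µmol/L therefore survives calibration after a week. With standards in polypropylene, approximately the whole 2.4 remains, or about half of a 5 µmol/L sample.

These values describe one supplier's glass and cannot be assumed for another, so they are unsuitable as correction factors. Setting C to zero reveals your own g(t): inject pure water from glass and polypropylene, fresh and after the longest hold, with a low standard for scale. If the glass-only peak matters beside your smallest C, eliminate the term by using polypropylene for samples, standards and blanks.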